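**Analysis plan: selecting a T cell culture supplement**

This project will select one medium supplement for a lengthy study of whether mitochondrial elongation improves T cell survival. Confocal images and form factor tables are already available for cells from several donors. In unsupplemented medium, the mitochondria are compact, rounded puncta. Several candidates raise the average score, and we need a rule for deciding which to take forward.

**Rationale.** Selection will rest on mitochondrial size. Our baseline lies near the lower limit of form factor, defined as perimeter²/(4π × area), so buds and constrictions can increase it. Choosing the top scorer could commit the survival study to a supplement that fragments mitochondria.

**Primary measurement.** We will repeat the control and shortlisted cultures, harvesting them together for confocal and transmission electron microscopy. We will initially measure the longest edge-to-edge distance of 100–150 profiles per condition, spread across donors. Because section orientation affects apparent length, we will compare complete distributions in addition to paired donor means.

**Decision rule.** A supplement will qualify only if its profiles are longer than control profiles and its raw fluorescence images show continuous tubules. The qualifying candidate with the largest consistent length gain will advance. Candidates with higher scores but smaller profiles will be excluded as likely to cause fragmentation. Those without a clear size shift will remain unresolved, and none will advance by default.

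**Reporting.** Confocal increases alone will be described as decreased circularity. We will draw no conclusions about fusion or fission rates from fixed cells.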